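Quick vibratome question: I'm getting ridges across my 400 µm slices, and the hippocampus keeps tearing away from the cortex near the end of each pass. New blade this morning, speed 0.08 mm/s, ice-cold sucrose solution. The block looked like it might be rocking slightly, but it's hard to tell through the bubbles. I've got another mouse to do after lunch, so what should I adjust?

Fix the mounting first, since a rocking block would explain both the ridges and the tearing. Before lunch, turn off the bubbling and nudge the leftover block with a brush. If it moves on the plate, the glue has failed. If the plate moves, tighten or reseat it.

For the next mouse, trim a broad, flat base, wick it dry on filter paper and set it on a thin film of fresh cyanoacrylate on a dry plate. Allow about 10 to 20 seconds before adding solution, and keep glue from climbing the sides. Glue a block of 3 to 4% agar snugly behind the brain, opposite the blade, to support the end of each pass. Move the bubbler to a far corner and keep ice away from the tissue.

Your speed is fine, and about 1 mm amplitude is a sensible setting. If the block is solid but ridges persist, reclamp the blade, check its angle and run the vertical vibration calibration if your machine has one, as this can shift with a blade change.

If only the tearing remains, meninges are probably dragging on the blade. Peel them away gently or trim off the far edge of the block, and let each cut finish before lifting the slice.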